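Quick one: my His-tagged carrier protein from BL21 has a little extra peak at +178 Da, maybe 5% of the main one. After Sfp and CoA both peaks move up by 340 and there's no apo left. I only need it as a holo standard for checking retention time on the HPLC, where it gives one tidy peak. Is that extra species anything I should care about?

No, it's fine for your purpose. An extra 178 Da on a His-tagged protein from BL21 is almost certainly N-terminal gluconoylation, a common modification in that strain, sometimes accompanied by a phosphorylated form at +258.

It sits on the tag, away from the serine that Sfp modifies. Both species gaining 340 Da with no apo remaining shows that phosphopantetheinylation is complete, and a single tidy HPLC peak is all you need from a retention standard.

Go ahead and use it. Freeze small aliquots with a little TCEP, because the free thiol on holo protein can form a disulfide dimer during storage and give you a second peak.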